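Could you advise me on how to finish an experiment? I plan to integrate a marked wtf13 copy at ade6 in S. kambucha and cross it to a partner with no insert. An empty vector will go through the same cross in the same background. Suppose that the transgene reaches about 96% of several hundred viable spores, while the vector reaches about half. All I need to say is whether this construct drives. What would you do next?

With those counts, you could say that it drives.

Hidden antidotes matter when drive looks weak or absent. Some L972-derived S. pombe stocks carry wtf18-2, which lowers native wtf13 transmission from nearly nine tenths to about half when both parents have it. For such crosses, you sequence the closest antidote-only paralogs in both parents and delete that allele before judging the gene.

Your transgene, though, would be reaching almost every survivor. A suppressor rescues spores that lack the driver, pulling transmission toward half, so an undetected one could only make you understate the effect. The even segregation of the vector shows that the marker and integration site aren't producing the bias. Sequencing paralogs would not change your answer.

Analyze the crosses in the usual way. Divide the marker-positive colonies by all colonies scored, give a binomial confidence interval for each cross, and compare transgene with vector using Fisher's exact test. Then report that the wtf13 construct drives from ade6 in S. kambucha.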